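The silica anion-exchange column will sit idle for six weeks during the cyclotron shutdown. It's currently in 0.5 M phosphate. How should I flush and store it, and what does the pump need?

Wash the phosphate out with water before introducing any organic solvent, or it will precipitate. For a 4.6 × 250 mm column, run about 60 mL of HPLC water at 0.5 to 1 mL/min, then 30 to 40 mL of the manufacturer's storage solvent, commonly methanol or acetonitrile. Plug both ends, label it and store at room temperature.

Replace the column with a union. Purge every buffer line with water, then flush the pump, injector and detectors for 20 minutes at 1 mL/min. Rinse the seal wash too, since dried salt damages seals and pistons. Leave everything in 20% methanol or isopropanol to prevent growth.

At restart, run water before buffer, then compare a standard with your last trace.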